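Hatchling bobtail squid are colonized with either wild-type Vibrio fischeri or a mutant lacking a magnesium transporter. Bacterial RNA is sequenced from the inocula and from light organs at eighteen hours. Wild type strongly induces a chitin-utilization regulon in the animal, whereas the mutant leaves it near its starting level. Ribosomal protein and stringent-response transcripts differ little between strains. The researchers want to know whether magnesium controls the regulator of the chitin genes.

Begin with what sequencing measures. A gene's signal reflects its transcripts divided by all transcripts. That ratio contains no absolute rate of synthesis, so a nearly inactive cell can show ordinary shares of ribosomal and stringent-response messages.

Next, induction requires both a signal and a cell able to answer it. Losing either leaves the chitin genes low. To separate these explanations, we must supply a signal unrelated to magnesium or chitin and look for new protein. Constitutive fluorescence cannot serve, since old protein lingers.

Therefore, equip both strains with a chemically inducible fluorescent reporter and verify it in culture. Pulse one group of squid shortly after colonization, to establish delivery, and another at eighteen hours. Set thresholds with vehicle controls and count all bacteria with a second label. For each animal, responding fraction = positive bacteria / total bacteria. Plate in parallel, because death also prevents induction.

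Viable mutants that lose their early response are quiescent, provided time-matched wild type responds. A retained response warrants studying specific regulation. This behavior is documented for one species in macrophages, so in squid it remains a possibility to test.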